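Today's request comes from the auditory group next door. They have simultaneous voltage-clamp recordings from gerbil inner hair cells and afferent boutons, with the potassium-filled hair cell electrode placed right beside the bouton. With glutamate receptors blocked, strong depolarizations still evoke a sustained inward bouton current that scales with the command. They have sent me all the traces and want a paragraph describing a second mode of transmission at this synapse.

Before writing, I need to know where that current comes from. With its seal gone, their electrode would become a K+ applicator aimed at the bouton. Scaling with voltage and surviving blockers are just what I would expect from that.

My verdict will rest mainly on the hair cell traces from the responding sweeps, with leak left in. I should find capacitive charging of the membrane on ±10 mV pulses near −100 mV, plus voltage-gated currents and tails on bigger ones. Holding potential divided by current should top roughly 100 MΩ. If I find square currents proportional to offset-corrected voltage instead, I will drop those sweeps.

On the bouton side, I will see whether the current jumps equally on and off, and whether any slow time constant falls within about 10% of the bouton's own after a +10 mV step. Either would strengthen the case for artifact.

Those signs come from mouse calyces and may transfer imperfectly, so I will ask for a control with an unsealed pipette beside a bouton. Only responses from demonstrably intact cells belong in my paragraph.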